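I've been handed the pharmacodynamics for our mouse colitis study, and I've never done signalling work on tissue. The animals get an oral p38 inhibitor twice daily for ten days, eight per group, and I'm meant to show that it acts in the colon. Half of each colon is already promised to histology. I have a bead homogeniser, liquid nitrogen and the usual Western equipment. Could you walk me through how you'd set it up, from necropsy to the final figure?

I'd measure MK2 phosphorylation in colon lysates at a fixed time after the last dose. Phospho-p38 itself can stay level or rise under inhibition.

Include healthy, colitis vehicle and colitis drug groups. Stagger final doses so each mouse is killed near peak exposure, typically one to two hours, alternating groups. Flush the colon with cold PBS and split it lengthwise so histology gets matching regions. Snap-freeze two distal pieces within a few minutes, then store at −80°C. Save plasma for drug levels.

Homogenise 20 to 30 mg, straight from frozen, in 400 µL cold RIPA with protease and phosphatase inhibitors, using two 30-second bursts with ice between. Spin at 14,000 g for 15 minutes at 4°C, run a BCA and load 30 µg.

Block in BSA and probe phospho-MK2 Thr334 and total MK2, with a total protein stain. Put all groups and a pooled reference on every gel. Practise on spare inflamed colon first. If MK2 is faint, try phospho-HSP25 Ser86, the mouse HSP27 equivalent.

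Use the second piece for Tnf, Il1b and Il6 qPCR. With DSS colitis, purify the RNA with lithium chloride, because DSS inhibits the enzymes.

Show a representative blot beside phospho/total MK2 for every mouse, comparing drug with colitis vehicle, with cytokines as supporting evidence.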